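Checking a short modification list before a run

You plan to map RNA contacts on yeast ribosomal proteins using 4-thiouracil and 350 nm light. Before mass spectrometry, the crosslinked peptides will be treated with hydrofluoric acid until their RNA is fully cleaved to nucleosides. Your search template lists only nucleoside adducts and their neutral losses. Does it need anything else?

A hurried verdict that the template is incomplete would have you searching for species your sample cannot contain. A two-phosphate adduct, +385.9916 Da, does outnumber the expected +306.0253 Da in identifications when such yeast samples are prepared by prolonged nuclease P1 digestion and TiO₂ enrichment. Complete hydrofluoric acid cleavage, however, removes the RNA's phosphates, so neither form survives. Including them would only enlarge the search and invite chance matches. Leave the nucleoside template as it is, and run it at your usual 1% false discovery rate.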